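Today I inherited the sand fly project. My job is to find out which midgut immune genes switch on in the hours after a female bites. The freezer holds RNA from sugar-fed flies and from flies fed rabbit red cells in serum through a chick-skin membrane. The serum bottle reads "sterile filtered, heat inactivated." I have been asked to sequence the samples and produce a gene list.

That label matters, because biting flies never drink heated serum. Heating can mute gene responses in mosquitoes, although I don't know whether sand flies behave likewise. I need a matched unheated group to find out. I'll split fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. I'll feed both alongside sugar. My list will come from unheated versus sugar, and unheated versus heated will expose the processing effect. The frozen samples can only describe the heated diet.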